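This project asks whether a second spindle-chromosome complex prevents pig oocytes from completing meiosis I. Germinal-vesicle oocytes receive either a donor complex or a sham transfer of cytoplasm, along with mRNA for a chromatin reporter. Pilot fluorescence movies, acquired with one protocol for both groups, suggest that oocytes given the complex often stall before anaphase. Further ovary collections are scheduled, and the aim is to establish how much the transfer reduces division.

**Allocation.** Within each collection, we will randomize transferred and sham oocytes to filming or unfilmed culture, holding injection, fusion, medium and timing constant. A common acquisition protocol is insufficient because transfer may heighten susceptibility to imaging.

**Outcome.** All four arms will be assessed for polar bodies at one fixed time, with spreads to establish that chromosomes separated.

**Primary analysis.** The effect of transfer itself will be the sham proportion dividing minus the transferred proportion among unfilmed oocytes.

**Secondary analysis.** We will subtract that deficit from the filmed deficit. This interaction has an approximate standard error of √Σ[p(1−p)/n], summed over the four arms, where p is the proportion dividing and n is the arm size. We will examine agreement across collections and compare filmed shams with routine maturation rates. Low values will suggest stress, but normal values will not exclude sensitization.

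**Reporting.** We will claim an intrinsic defect only if it persists without filming. If the deficit appears only with filming, and the unfilmed confidence interval excludes a meaningful effect, we will report imaging-dependent failure. Wide intervals will be called inconclusive.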